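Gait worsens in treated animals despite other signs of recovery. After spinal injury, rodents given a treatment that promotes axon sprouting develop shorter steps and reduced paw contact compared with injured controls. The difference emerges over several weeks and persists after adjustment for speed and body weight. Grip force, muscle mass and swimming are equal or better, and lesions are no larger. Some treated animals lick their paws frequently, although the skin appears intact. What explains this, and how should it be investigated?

The likeliest explanation is neuropathic pain. The treatment may also make nociceptive afferents sprout in the dorsal horn, so the animals guard their paws and look more impaired than they are. That fits the delayed onset, the licking and the preserved swimming, which spares the paws from bearing weight.

The quickest test is to record gait before and after an analgesic, such as gabapentin at around 30 to 50 mg/kg intraperitoneally, in a blinded vehicle crossover in both groups. Match speeds and check for sedation. Selective improvement in treated animals would support pain, although no response would not exclude it.

Add von Frey, acetone and heat testing fortnightly alongside gait, scoring licking and escape because withdrawal alone can reflect hyperreflexia or be blunted by weakness. Conditioned place preference for analgesia can reveal ongoing pain. Then stain for CGRP fibres spreading into deeper laminae in the segments serving those paws, and relate this to each animal's gait. Treated uninjured animals would show whether the treatment alone is sufficient.

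Judge motor capacity by swim speed and rotarod relative to matched shams, and report gait and pain separately. Save rotarod for the endpoint as a precaution, since repeated training might act as rehabilitation.

If pain tests are negative, consider spasticity, using H-reflex rate-dependent depression and EMG for co-contraction, then miswired proprioceptive circuits, using ladder walking. Task-specific training may help with either.

If pain is confirmed, try lower, shorter or more targeted dosing. Meanwhile, provide soft bedding, check daily for self-injury and agree an analgesia plan with the vet.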